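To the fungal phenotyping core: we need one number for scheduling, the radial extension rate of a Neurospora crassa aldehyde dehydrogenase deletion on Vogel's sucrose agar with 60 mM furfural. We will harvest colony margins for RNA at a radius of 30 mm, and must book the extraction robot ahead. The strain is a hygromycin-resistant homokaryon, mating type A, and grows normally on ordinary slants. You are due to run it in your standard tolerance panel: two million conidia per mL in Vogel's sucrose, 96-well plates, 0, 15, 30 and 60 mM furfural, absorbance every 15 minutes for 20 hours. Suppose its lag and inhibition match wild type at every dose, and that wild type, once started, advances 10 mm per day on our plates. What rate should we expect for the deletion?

The tempting answer is 10 mm per day, since the deletion matches wild type throughout the panel. A general growth defect is unlikely given normal slants and a matching zero dose. The strain is a homokaryon, so wild-type nuclei cannot be masking a phenotype, and neither mating type nor the resistance marker should matter.

The harder issue is whether the wells test what limits growth on the plate. Twenty hours of absorbance from dense conidia mainly reports germination and early submerged growth. Those cells share a small, poorly aerated volume and can collectively lower the furfural concentration, largely by reducing it to furfuryl alcohol, which needs no aldehyde dehydrogenase. A colony margin consists of mature, well-aerated hyphae advancing for days into fresh agar. Oxidation to furoic acid, or disposal of other aldehydes formed under stress, could matter much more there.

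Agreement across several doses does not close this gap, because every dose tests the same stage under the same conditions. The 60 mM comparison may also be nearly empty. Wild type typically extends several centimeters per day without inhibitor, so 10 mm represents severe inhibition, and two strains that barely start within 20 hours would match whatever their later rates.

None of this shows that the deletion will differ. Other dehydrogenases may cover the loss, and even the direction of any change is uncertain. However, an illustrative rate of 7 or 13 mm per day would change the time to cover 30 mm from three days to about 4.3 or 2.3, enough to miss a booking.

It is fairly certain that the panel cannot supply a dependable rate, so 10 mm per day is only a placeholder. Before booking, grow the deletion beside wild type on the actual 60 mM plates, mark the margins daily to 30 mm, and schedule from the measured lag and slope.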